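TetR fusions are meant to identify protein domains that turn genes on. TetR holds the candidate on DNA beside a reporter, and expression is taken as success. In rodent malaria parasites, though, the holder can cause expression unaided, so only signal above a TetR-only line counts.

My other reading concerned droplets floating between acid and base feeds that switch a surfactant. Keeping the feeds but omitting a surfactant precursor abolishes droplet clustering, while circulation continues, possibly driven by buoyancy. In both fields, one learns what a component adds by running everything else without it.

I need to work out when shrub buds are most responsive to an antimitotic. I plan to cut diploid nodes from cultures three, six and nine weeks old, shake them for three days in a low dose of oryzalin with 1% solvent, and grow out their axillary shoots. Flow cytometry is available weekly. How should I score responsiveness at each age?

I too have supporting machinery that might generate the readout. The shaken solvent bath is my TetR and my pair of feeds, and counting every polyploid would add its effects to oryzalin's. If buds of one age reacted more to the bath, I could invent a window of drug sensitivity. Unlike the droplet workers, I have no outcome that requires the ingredient, so I must compare frequencies.

Tetraploids and mixoploids can both emerge from diploid nodes shaken with solvent only. The rate is poorly known, and I have no idea whether age affects it. Each age will therefore get an equally large drug-free group, with the same solvent, three days of shaking and transfers, aiming for 60 survivors. I'll log deaths, measure one shoot per survivor in every group, and score responsiveness as treated minus control tetraploid yield, with a confidence interval.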